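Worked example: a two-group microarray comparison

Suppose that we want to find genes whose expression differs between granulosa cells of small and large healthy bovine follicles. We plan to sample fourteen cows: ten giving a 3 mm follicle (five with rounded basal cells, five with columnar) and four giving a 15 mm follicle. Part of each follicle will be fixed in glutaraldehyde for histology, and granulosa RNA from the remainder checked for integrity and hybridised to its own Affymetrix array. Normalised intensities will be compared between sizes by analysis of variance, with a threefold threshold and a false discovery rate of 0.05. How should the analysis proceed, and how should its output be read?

An array reports each transcript's share of the RNA collected, so a difference can reflect regulation within granulosa cells or a change in which cells were collected. Thecal or oocyte carry-over could produce large fold changes in transcripts that granulosa cells barely express. A few percent of foreign RNA could not, however, shift an ordinary granulosa transcript threefold. Checking markers such as CYP17A1, COL1A2 and ZP3 will identify the limited set of suspect hits.

Pooling rounded and columnar follicles could also add variance or hide a change confined to one type. A gene differing twofold between the types would gain about 0.5 log2 units of standard deviation, and the pooled mean would sit only 1.4-fold from either type. That is modest beside a threshold of 1.58 log2 units and mainly affects borderline genes. Serious distortion would require widespread, severalfold differences between healthy follicles of the same size, which is unlikely. With five of each type, this can also be checked directly.

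If size had no effect, the arrays would not separate by size, the P values would be roughly uniform, and few or no genes would pass both filters. Each follicle comes from a different cow, so the arrays are independent, and unequal group sizes do not invalidate the test.

The analysis can therefore proceed as planned. Confirm health histologically, normalise all arrays together on a log2 scale, inspect principal components and compare the two small types. Unless they clearly separate, pool them and test ten against four, preferably with moderated variances, applying Benjamini–Hochberg correction across all tested probe sets before the threefold filter. The output is a list of large differences in relative transcript abundance associated with follicle size, with a nominal false discovery rate of about 5%. Unlisted genes may still differ by smaller amounts.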